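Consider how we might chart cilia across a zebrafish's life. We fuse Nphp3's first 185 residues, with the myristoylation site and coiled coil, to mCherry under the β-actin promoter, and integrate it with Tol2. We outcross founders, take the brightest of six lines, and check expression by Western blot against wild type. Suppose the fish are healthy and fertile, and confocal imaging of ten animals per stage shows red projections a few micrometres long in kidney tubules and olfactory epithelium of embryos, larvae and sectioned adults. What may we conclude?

The first consideration is what the label does besides marking cilia. The myristoylated Nphp3 fragment uses the cell's ciliary delivery machinery, so constant expression in the brightest line could compete with native cargo or alter ciliary length. However, it lacks most of Nphp3, and monomeric mCherry has little tendency to cross-link it. Disruption large enough to invalidate an anatomical survey would be expected to cause body curvature, kidney cysts, scoliosis or poor fertility. Healthy, fertile fish with projections of plausible length argue against that, although subtle signalling changes remain untested.

The next question is whether something else could appear as red projections. A myristoyl group can associate with other membranes, including microvilli, while fixation and adult kidney pigments can add autofluorescence, and mCherry can persist in lysosomes. These would mainly give continuous brush borders, haze or rounded granules. They would be unlikely to mimic discrete projections in two known ciliated epithelia at every stage. The Western blot supports expression of the fusion, and an acetylated tubulin co-stain would confirm the identity of individual structures and show what fraction of cilia are labelled.

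Finally, fixation, embedding and sectioning can dim mCherry, extract membrane-associated protein or cut cilia short. These effects would chiefly remove signal, and the visible adult projections show that enough survives. They matter for exact comparisons of length or brightness between stages, but hardly for detection.

The reasonable conclusion is that the Nphp3 fragment directs mCherry to cilia in kidney tubules and olfactory epithelium from embryo to adult, without gross harm to health or fertility. The line is suitable for charting cilia in those tissues across the stages examined, with coverage of other organs to be established as they are imaged.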